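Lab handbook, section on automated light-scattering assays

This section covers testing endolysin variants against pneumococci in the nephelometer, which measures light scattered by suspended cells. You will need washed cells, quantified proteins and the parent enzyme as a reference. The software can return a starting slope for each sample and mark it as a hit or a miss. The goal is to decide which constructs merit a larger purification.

The usual approach ranks samples by starting slope, which gives a late-acting enzyme the same score as buffer. In turbidity assays without reductant, Pal mutants missing non-catalytic cysteines lag for an hour or more and then lyse pneumococci rapidly. Other variants may or may not behave this way, so collect whole curves.

1. Turn off automatic hit calling and keep reading samples that are flat at the usual cutoff. A promptly acting parent gives no warning of a variant's delay.
2. Match enzyme concentration and buffer across samples, because each changes the lag.
3. Measure enzyme-free cells for the entire run, since their signal also falls.
4. Check the cutoff by following an apparent miss for three hours, which is long enough for the slow Pal mutants. A late fall well below the control shows that short runs overlook activity.
5. Correct for control decay, review the raw signals and fit completed drops to a Boltzmann sigmoid. State lag and maximal rate separately, since an endpoint conceals slow onset.
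6. Log unchanged samples as showing no lysis for the dose and time used, and select constructs from the full curves.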